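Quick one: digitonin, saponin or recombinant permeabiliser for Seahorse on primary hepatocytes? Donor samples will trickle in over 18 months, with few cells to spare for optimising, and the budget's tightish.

Go with the recombinant permeabiliser (perfringolysin O, sold as XF PMP). It has a wide working window and largely spares mitochondrial membranes, so one dose is likely to suit all your donors. It costs more, but you use very little, and losing one donor sample would outweigh the saving.

Here's how I'd set it up:

- Start at 1 nM. Check 0.5, 1, 2 and 3 nM once on spare or rodent hepatocytes, and confirm on your first donor.
- Seed roughly 10,000 cells per collagen-coated XF96 well, adjusting once to keep rates in range.
- Use mannitol and sucrose buffer (MAS) with 0.2% fatty acid-free BSA and 4 mM ADP, at pH 7.2.
- Give 10 mM succinate with 2 µM rotenone for complex II, or 10 mM glutamate or pyruvate with 1 to 2 mM malate for complex I.
- Wash quickly, add the permeabiliser just before loading, skip equilibration and use short cycles. Aim to finish within an hour, as permeabilised cells tend to lift.
- Include a few wells with 10 µM cytochrome c. A rise above about 15% suggests outer membrane damage, while a weak response to succinate and ADP suggests incomplete permeabilisation.

Digitonin is the best alternative if the price really rules this out. Buy one high-purity lot and titrate across roughly 5 to 50 µg/mL at your final cell density. Its window is narrower and can shift with cell number and cholesterol content, which matters if some donors have fatty livers. I'd only choose saponin if you needed to match existing data, since its composition varies so much.

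Whichever you choose, buy enough of one lot for the study, check that its shelf life covers 18 months, and aliquot it to avoid repeated thawing. Running a frozen reference batch, even HepG2 cells, alongside each donor will help you tell assay drift from real donor differences.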